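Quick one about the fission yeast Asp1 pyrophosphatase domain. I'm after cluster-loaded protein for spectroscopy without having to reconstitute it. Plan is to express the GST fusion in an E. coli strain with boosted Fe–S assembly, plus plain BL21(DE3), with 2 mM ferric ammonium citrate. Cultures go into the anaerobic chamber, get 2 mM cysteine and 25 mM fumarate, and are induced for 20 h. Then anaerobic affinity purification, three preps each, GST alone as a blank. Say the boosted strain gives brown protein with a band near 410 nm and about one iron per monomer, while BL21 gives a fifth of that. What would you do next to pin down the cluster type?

Your 410 nm band and one iron per monomer would fit either a half-loaded [2Fe–2S] protein or a quarter-loaded [4Fe–4S] protein. The usual next step, dithionite reduction followed by EPR, was established on robust electron carriers such as ferredoxins. It relies on the cluster surviving one-electron reduction, which a cluster in a pyrophosphatase need not do. Both common oxidised forms are EPR-silent, so a blank spectrum before and after reduction would settle little. Mössbauer spectroscopy avoids that requirement and sees all the labelled iron.

Iron and cysteine in anaerobic cultures can also produce brown iron sulfide. It would have to supply much of your iron to mislead you, which is unlikely with a distinct band, a clean GST blank and fivefold dependence on the assembly strain. Colour travelling with the protein on anaerobic gel filtration would confirm that.

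The boosted host might also load a site that stays empty in fission yeast. That matters for a claim about physiology, but it does not prevent you from identifying the cluster in this preparation. Some loading in ordinary BL21 also suggests that boosting mainly improves occupancy.

I would next grow the boosted strain with 57Fe replacing the ordinary iron supplement, purify anaerobically, and freeze a sample at roughly 0.5–1 mM iron for Mössbauer at about 80 K. An isomer shift near 0.27 mm/s with splitting around 0.5–0.8 mm/s indicates [2Fe–2S]2+, whereas about 0.45 mm/s with splitting near 1.1–1.3 mm/s indicates [4Fe–4S]2+. Alongside, measure acid-labile sulfide, expecting about one per iron, and run EPR as isolated and after brief reduction. An as-isolated signal near g = 2.01 would flag [3Fe–4S]+, whose isomer shift overlaps that of [2Fe–2S]2+. Partly loaded [2Fe–2S] is my tentative expectation, especially if you also see features near 330 and 460 nm, and these measurements should settle it without reconstitution.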